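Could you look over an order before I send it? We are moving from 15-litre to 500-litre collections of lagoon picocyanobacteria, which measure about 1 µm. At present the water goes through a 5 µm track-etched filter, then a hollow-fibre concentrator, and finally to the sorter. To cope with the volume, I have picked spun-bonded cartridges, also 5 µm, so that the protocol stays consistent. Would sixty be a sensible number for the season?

Spun-bonded cartridges are fibrous, so matching the rating will not preserve your protocol. They trap small cells internally, and even 20 µm versions can leave you little more than half. Hold the order and try a few 35 µm pleated polypropylene cartridges. That grade is only a lightly tested starting point, so run diluted culture through your whole rig in replicate. Calculate recovery as cells out divided by cells in, each being concentration times volume. Go coarser if it trails your membrane's recovery, and confirm with 500 litres of lagoon water before buying.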